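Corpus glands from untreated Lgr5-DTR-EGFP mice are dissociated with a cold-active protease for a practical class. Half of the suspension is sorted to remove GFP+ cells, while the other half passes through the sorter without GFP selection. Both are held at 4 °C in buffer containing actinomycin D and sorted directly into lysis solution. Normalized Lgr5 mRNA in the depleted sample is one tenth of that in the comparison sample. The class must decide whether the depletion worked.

**1. When can Lgr5 mRNA give the wrong verdict on cell removal?**

It can mislead when survivors have the time and signals to increase expression. After three days of diphtheria toxin in Lgr5-DTR mice, stromal Rspo3 probably induces enough Lgr5 to mask almost complete chief cell loss. Such experiments need counts of cells stained for gastric intrinsic factor. The evidence is modest and laboratories differ, so check transcripts against counts when doing one.

**2. Could that response have affected this sample?**

No. These cells were removed from a cold suspension with transcription blocked by actinomycin D, and the rest were lysed immediately. The remaining cells had no opportunity to replace the lost transcripts, so the qPCR can be read at face value.

**3. What should the class conclude?**

The sort worked. Depletion is 1 − (depleted signal ÷ comparison signal), giving 1 − 0.1, or a 90% reduction in normalized Lgr5. The class should report this with the usual replicate, amplification efficiency and no-reverse-transcriptase controls.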